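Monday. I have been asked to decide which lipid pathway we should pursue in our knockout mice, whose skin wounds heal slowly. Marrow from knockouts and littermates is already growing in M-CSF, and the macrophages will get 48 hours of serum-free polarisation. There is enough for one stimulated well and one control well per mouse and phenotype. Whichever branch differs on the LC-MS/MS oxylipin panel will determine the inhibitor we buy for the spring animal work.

I can only choose between branches if the cells make measurable amounts from each. My reflex would be A23187, 2.5 µM for 15 minutes, but polarised mouse marrow macrophages can respond poorly to it. A branch could sit below detection in both genotypes, and I would cross off the very pathway we need.

I'll spend the stimulated well on sterile-filtered Staphylococcus aureus-conditioned medium, which tends to bring out much more COX and 5-, 12- and 15-LOX product. Each well gets 1.5 mL PBS with 1 mM calcium chloride and 15 µL from a single batch, for 3 hours at 37 °C. Controls get uninoculated broth. Supernatants then go into 3 mL ice-cold methanol with deuterated standards for extraction.

Not every lab sees this advantage, so I'll run the first wild-type cultures ahead, checking viability, a cell-free blank and each class's protein-normalised ratio to vehicle. Then I'll compare genotypes within sex. Any branch that fails to rise in either genotype stays marked as unresolved when we choose the inhibitor.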